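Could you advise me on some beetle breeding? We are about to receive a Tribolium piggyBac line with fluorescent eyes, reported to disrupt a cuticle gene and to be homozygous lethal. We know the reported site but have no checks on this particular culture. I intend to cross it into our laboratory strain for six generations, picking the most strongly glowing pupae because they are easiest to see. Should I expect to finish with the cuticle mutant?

An eye marker reveals a transgene without revealing its location. You may well keep your mutant, but brightness cannot assure that. In one Drosophila mini-white stock, backcrossing separates out a darker-eyed second insertion that is also homozygous lethal and comes with raised target mRNA. Treat this as a possibility in your beetles.

Breed every brightness class separately, without favouring bright or faint. Run PCR on individual beetles, pairing a piggyBac primer with one in the neighbouring cuticle gene sequence. Continue with whichever family gives that junction band.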